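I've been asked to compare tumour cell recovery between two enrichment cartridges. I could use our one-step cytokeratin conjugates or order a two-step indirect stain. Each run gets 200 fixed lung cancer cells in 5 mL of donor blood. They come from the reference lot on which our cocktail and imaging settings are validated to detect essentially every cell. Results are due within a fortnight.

A single customary stain will decide what counts as present, which makes me pause. Weaker targets can fall beneath a test built for stronger ones, as when a dose of guidance protein repels some neurons while others need fivefold more to respond visibly. Direct conjugates proven on bright tumour cells can likewise miss most dim ones.

But that takes a change of target, and I have none. These are the very cells the stain is known to detect, fixed and from one lot.

I'll use the one-step cocktail at our usual settings, count nucleated, cytokeratin-positive, CD45-negative cells, and divide by 200 for each replicate run.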